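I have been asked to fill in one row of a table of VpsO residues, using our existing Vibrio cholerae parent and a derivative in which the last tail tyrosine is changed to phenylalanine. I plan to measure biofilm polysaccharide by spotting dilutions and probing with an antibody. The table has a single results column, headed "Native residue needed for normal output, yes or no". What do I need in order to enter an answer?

A phenylalanine in the VpsO tail makes me pause, because I know how such mutants can be misread. In at least one V. cholerae strain, certain tail substitutions lower polysaccharide output, while a catalytically dead kinase with its tail intact raises it. Anyone who treats those substitutions as unphosphorylated kinase concludes that phosphorylation promotes production, when overall it inhibits it. For that question I would need the dead kinase, a phosphatase mutant and their combination.

But the column asks only whether the native residue is needed for normal output. Replacing the residue tests exactly that. Phenylalanine might imitate the phosphorylated state, or it might damage something else the tail does. Nobody has settled which, and my entry would be the same under either explanation. The ordinary comparison of mutant and parent is the right one.

First, I will check the sequencing records to confirm that the mutant carries the intended change and comes from this parent.

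Second, I will grow at least three independent cultures of each strain side by side, harvest them at the same stage and normalise the samples to the same amount of cells.

Third, I will spot a dilution series of each on one membrane, with a sample from a nonproducing strain to show the background. I will quantify only spots within the range where signal follows the amount loaded.

Fourth, I will divide each mutant value by its matched parent value and report the average ratio with its uncertainty. A drop of around threefold is plausible for this substitution, so twofold dilution steps should be fine enough.

If output is reproducibly lower, I will enter "yes", with a footnote naming phenylalanine as the replacement tested. If I find no difference, I will record that phenylalanine suffices under these conditions. I am going ahead with the two strains I have.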